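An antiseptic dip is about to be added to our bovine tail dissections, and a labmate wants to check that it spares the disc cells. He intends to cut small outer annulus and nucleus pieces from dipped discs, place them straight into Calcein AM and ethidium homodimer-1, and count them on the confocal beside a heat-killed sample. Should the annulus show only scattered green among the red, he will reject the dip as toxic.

Direct staining leaves most live cells in bovine outer annulus invisible, so healthy tissue gives exactly the picture he would call toxic. His killed sample cannot warn him, because it should have no green in any case. After collagenase pretreatment, healthy annulus reads near 90% viable.

He should incubate all pieces in 1 mg/mL Collagenase P at 37°C for 1 hour before staining, with fresh undipped and killed controls for each region. He should then judge the dip by how far the dipped pieces fall below those digested live controls.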